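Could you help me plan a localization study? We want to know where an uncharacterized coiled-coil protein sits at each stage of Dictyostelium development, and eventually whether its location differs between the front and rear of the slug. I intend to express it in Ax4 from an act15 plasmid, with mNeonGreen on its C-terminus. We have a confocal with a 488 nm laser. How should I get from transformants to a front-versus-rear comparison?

Your mNeonGreen follows its partner. On plasmids in Ax4, such fusions can look fine during growth yet lose most of their fluorescence in slugs, leaving your regional comparison resting on a handful of cells. Labs differ in whether they see this, so test your construct first.

1. Image growing transformants and about ten whole slugs without changing settings, and subtract the background of untransformed cells. Assess each slug from tip to tail, since rare bright cells can show convincing localization while the rest are dark.
2. Keep the construct if its signal lasts and localizes properly.
3. If it fades, replace mNeonGreen with Achilles in the same vector. If your protein tolerates an N-terminal tag, also try mNeonGreen first, although that is unproven for your partner. Choose whichever stays bright and properly localized. Should every version fade, examine the promoter, plasmid, partner and optics.
4. With the chosen reporter, collect your developmental series, then score localization in front and rear cells and compare the two regions within each slug.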